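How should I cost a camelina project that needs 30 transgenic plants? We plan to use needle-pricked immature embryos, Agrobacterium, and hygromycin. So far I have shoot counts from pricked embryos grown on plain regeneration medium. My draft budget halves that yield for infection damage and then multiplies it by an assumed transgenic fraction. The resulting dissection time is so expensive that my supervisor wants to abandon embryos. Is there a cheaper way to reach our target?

Don't abandon them on that calculation. It assumes that your clean plates show the most these embryos can do, but inoculating pricked camelina embryos can raise unselected shoot yield twofold or more. Halving could therefore understate their capacity about fivefold. Trying bacteria on intact embryos won't reveal this, since the increase needs the wound too.

Base the decision on at least three dishes of 20 embryos, pricked and immediately inoculated, alongside pricked-only controls. Grow both with 150 mg/L Timentin and no hygromycin, and compare shoots per starting embryo at ten weeks. The effect is not firmly established, so this check matters.

Cost the transgenics separately, because the boost cannot be carried over to selection. With hygromycin at 50 mg/L for two weeks, 25 mg/L for two more, and then none, provisionally expect one PCR-positive plant per six to eight embryos. For 30 plants, budget roughly 240 embryos. Most regenerants will probably be negative, so test every one and allow for up to about 300 PCR samples.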